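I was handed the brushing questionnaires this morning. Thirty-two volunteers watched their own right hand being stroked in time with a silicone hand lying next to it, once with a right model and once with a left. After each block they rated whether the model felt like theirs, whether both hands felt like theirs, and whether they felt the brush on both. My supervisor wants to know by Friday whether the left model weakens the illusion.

I won't average these three ratings. With the real hand in view, people can feel the brush on both hands about as strongly with a left model, even while ownership drops, so including touch could hide the effect. I'll make "the model felt like mine" primary, subtract each volunteer's left-model rating from their right-model rating, and compute t = mean difference/(SD of differences/√32), with 31 degrees of freedom. Owning both hands gets its own test. The evidence that touch survives is thin, so I'll also report its difference separately, with a confidence interval.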